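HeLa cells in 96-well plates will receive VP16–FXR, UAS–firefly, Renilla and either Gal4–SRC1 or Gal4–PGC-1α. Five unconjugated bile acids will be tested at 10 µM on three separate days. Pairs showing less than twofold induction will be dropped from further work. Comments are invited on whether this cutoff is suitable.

Uneven transfection is already covered by Renilla.

The cutoff assumes, though, that a pared-down system retains normal binding, whereas interactions often fade when their structural support goes. A protein fragment purified in denaturant can lose most engagement of its weaker binding motif, possibly through lost local folding.

Here the support is FXR's partner RXR, which is probably limiting. You could discard PGC-1α altogether, along with the weaker SRC1 recruiters, and no threshold rescues a flat response. Gal4's DNA binding does not make RXR dispensable, so settle the mix first.

1. Pilot both coactivators with and without about 5 ng of unfused RXRα per well, using vehicle and strong and weak agonists.
2. Titrate at constant total DNA, and adopt the lowest RXR dose with reproducible induction.
3. Divide by vehicle values from the same mix, inspecting baselines, and set the cutoff from those data.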